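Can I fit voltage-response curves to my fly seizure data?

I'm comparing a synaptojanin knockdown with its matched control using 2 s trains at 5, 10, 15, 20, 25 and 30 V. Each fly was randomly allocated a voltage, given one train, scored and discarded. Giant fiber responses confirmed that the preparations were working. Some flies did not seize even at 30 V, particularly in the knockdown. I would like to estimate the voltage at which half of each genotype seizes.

The usual first choice is logistic regression of seizure outcome on voltage and genotype, and it is right here.

Trouble can arise when one animal climbs through successive voltages. Earlier weak trains may protect it, more in some genotypes than others, so you would need separate flies started higher for comparison. Yours each received one train, leaving no earlier stimulation to affect the outcome.

Fit the curves, allowing different slopes if needed, and report each midpoint with a confidence interval. If a genotype never reaches half seizing, say so instead of extrapolating.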